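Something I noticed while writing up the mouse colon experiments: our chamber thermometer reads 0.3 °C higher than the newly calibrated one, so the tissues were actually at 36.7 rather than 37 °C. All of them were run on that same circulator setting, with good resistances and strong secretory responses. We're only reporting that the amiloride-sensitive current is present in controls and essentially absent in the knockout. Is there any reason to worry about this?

No, there is no reason to worry. A difference of 0.3 °C would change transport rates by only a few percent, which cannot make an amiloride-sensitive current appear or disappear. Both genotypes were run at the same setting, 36.7 °C is physiological for a mouse, and your resistances and secretory responses show that the tissues were healthy.

You don't need to repeat anything or correct the data. Write "approximately 37 °C" or "36.7 °C" in the methods, note the offset in your lab book and on the thermometer, and carry on with the paper.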